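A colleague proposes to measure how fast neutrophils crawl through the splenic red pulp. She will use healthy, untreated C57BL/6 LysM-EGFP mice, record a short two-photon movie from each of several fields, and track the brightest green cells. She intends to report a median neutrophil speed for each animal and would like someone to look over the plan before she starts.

The point to examine is whether brightness can identify the cells. It fails in the spleens of this strain during established systemic Listeria infection, at one to two days, when neutrophils and monocytes carry much the same EGFP signal. Cells recognised only by the reporter must then be grouped as myelomonocytic. Her animals are healthy and untreated, however. In their spleens neutrophils are bright and monocytes are intermediate, so her selection is reasonable and the ordinary procedure applies.

1. She should set laser power and detector gain so that the brightest cells remain below saturation. Clipping would hide the intensity difference she is using.

2. She should record within a narrow, consistent range of depths and keep her settings constant. Tissue attenuates light, and a deep neutrophil can otherwise appear dimmer than a shallow one.

3. She should keep the animal and exposed spleen warm, with good blood flow, because crawling speed depends on the condition of the preparation.

4. She should plot mean intensity per cell and place the cutoff between the intermediate and bright populations. Fixing this rule before looking at speeds keeps the outcome from influencing it.

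5. She should acquire frames often enough to link each cell reliably, correct for tissue drift, and inspect tracks for jumps between neighbours. Cells carried along in the blood should be excluded, since they are not crawling.

6. She should divide each track's path length by its duration, then take the median for each mouse. The mouse is the independent replicate, however many cells it contributes.

Nothing in this design calls for pooling the subsets or adding a depletion experiment. She should go ahead, track the bright population and report those cells as neutrophils.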